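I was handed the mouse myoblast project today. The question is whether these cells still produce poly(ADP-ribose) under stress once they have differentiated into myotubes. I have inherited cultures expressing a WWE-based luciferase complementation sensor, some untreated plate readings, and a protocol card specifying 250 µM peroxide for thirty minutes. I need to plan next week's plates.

If I follow the card, I could mistake suppressed luminescence for lost polymer synthesis. This sensor's response grows from around 12.5 µM to just 50 µM, then drops. Those figures come from osteosarcoma cells, so I'll run twofold dilutions from 200 down to about 3 µM in both myoblasts and myotubes, and work below each peak.

I also need matched R163A cultures, whose mutant WWE cannot bind the polymer. After dividing each culture's readings by its vehicle average, I'll trust increases where the mutant stays level. If both sink, I'll use less peroxide.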